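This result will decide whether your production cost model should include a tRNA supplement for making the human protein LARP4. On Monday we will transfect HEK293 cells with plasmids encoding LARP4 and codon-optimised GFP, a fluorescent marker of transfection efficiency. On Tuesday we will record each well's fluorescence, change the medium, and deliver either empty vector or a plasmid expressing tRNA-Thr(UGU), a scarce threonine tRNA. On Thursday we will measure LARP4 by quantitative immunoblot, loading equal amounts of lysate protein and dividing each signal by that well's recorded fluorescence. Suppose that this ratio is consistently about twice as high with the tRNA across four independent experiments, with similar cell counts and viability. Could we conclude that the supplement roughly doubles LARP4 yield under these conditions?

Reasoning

The reported number is Thursday's LARP4 band divided by Tuesday's fluorescence, so a doubling could come from either half. Could the tRNA have changed the denominator? Extra tRNA can alter translation of a reporter, even a codon-optimised one, which would matter if GFP were read at harvest. Here, though, fluorescence is recorded before the tRNA plasmid arrives. The supplement cannot change a measurement already taken, so GFP simply corrects for how well Monday's transfection went.

Does the band then reflect yield? With equal protein loaded, it measures LARP4 as a share of total protein. Yield per well is that share multiplied by cell number and protein per cell. Counts and viability are similar, so for a doubled share to conceal an unchanged yield, each cell would have to lose about half its protein while growing and surviving normally. That seems very unlikely. If the tRNA slightly raised protein synthesis overall, equal loading would slightly understate the benefit.

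Might the second transfection itself explain the difference? Both groups get a medium change and a plasmid, so they share the handling and the stress of DNA delivery. Uneven uptake on Tuesday would add scatter, but would hardly favour the tRNA by about the same factor in four independent experiments. Cells that miss the second plasmid only dilute the effect, and that is part of the supplement's real performance.

Do I need to know how it works? The tRNA might speed decoding, stabilise the message or act indirectly, and the blot might include some endogenous LARP4. Each of those still means more LARP4 in the harvested cells, which is the quantity being claimed, and the claim extends no further than this system and schedule.

On those results, I would conclude with good confidence that the supplement roughly doubles LARP4 yield under these conditions. The comparison is sound as designed, so run it as planned and use that figure when weighing the supplement in the cost model.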